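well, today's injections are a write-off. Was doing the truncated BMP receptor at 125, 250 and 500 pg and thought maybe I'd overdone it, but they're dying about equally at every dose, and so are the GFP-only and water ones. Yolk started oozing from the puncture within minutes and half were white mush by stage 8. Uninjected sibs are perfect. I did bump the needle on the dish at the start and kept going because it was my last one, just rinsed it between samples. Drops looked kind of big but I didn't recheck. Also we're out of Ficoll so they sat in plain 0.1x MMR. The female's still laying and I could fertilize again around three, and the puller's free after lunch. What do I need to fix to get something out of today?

Replace the needle and go for the three o'clock fertilization. A broken tip is almost certainly tearing the embryos and delivering too much, with the lack of Ficoll worsening the leakage. The water controls dying too means you've no reason to change your RNA doses.

- Pull at least six needles after lunch and break the tips to about 10 µm.
- Calibrate in oil to 5 nl, a drop about 210 µm across. Recheck after each refill and swap needles after any bump.
- Try to borrow Ficoll 400, since 1.5 g makes 50 ml at 3% in 0.5x MMR. Start dissolving it now. Otherwise, inject in plain 0.5x MMR and expect some extra losses.
- Let them heal undisturbed for an hour or two at 16 to 18 °C, then move them to 0.1x MMR before gastrulation to avoid exogastrulation.

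Use freshly squeezed eggs, keep the testis cold, and fertilize two batches 30 minutes apart. Inject ten embryos with water first and watch for ten minutes. If they seal, carry on with GFP and then the receptor from low to high dose. If they ooze, try a finer tip and 2 to 3 nl, adjusting the RNA concentration.

If time runs short, do just 250 pg and GFP, and remove dead embryos before you leave.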